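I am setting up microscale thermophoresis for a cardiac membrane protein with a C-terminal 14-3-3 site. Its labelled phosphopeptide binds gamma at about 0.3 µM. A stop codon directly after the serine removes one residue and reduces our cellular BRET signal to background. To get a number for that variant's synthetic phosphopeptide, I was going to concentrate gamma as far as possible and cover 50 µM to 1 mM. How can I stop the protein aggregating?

You probably won't need those concentrations. Expect a Kd around 1 to 8 µM, which is the parent's value multiplied by roughly 3 to 25. Your proposed series could be almost saturated throughout, and you might mistake the flat curve for no binding.

BRET exaggerates the affinity loss because the missing residue also helps the kinase. Fewer tails get phosphorylated, and those bind somewhat less well. Chemical synthesis removes the first problem.

1. Mix about 10 nM peptide with gamma spanning 1 nM to 100 µM. Keep that breadth, because my estimate draws on few motifs.
2. Include unphosphorylated peptide, fit signal = baseline + amplitude × P/(Kd + P) against protein concentration P, and refine near the midpoint.
3. Add a related native tail that binds weakly yet functions. If your variant equals or beats it, affinity cannot be the whole explanation.
4. Compare early kinase time points, and measure cellular phosphorylation on phosphate-affinity gels against phosphatase-treated and serine-to-alanine samples.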